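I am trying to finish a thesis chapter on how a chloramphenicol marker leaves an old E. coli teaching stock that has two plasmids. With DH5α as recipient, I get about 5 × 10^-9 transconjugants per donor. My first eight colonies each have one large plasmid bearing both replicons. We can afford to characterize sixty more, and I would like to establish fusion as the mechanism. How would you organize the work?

Split those sixty equally among counterselectable DH5α, HB101 and a non-K-12 strain, each mated with the same four independent donor cultures. With transfer this rare, even two recA⁻ recipients can yield different products, so DH5α alone could make fusion look exclusive. Not every laboratory sees this, so check by comparing marker, replicons and plasmid sizes between recipients.

Afterwards, transform each plasmid type into a shared plasmid-free background and repeat the mating, using a common recipient and the original one. A steep rise in frequency points to a rare rearrangement followed by efficient conjugation.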